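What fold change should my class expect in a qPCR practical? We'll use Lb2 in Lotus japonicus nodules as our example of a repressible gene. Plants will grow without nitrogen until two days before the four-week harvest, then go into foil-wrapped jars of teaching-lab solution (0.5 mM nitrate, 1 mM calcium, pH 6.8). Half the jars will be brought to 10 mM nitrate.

Best answer: Notice that your comparison jars get a small helping of the treatment. When the surroundings provide an input anyway, the contrast meant to reveal it fades. Mosquito researchers see this when a heavy dose of defective bacteria supports larvae normally, probably because the digested cells supply the nutrients supposedly missing.

Your teaching solution is the extra supplier, so students will underrate the gene's response. Expect about half the fold repression you would get against nitrate-free plants: a true sixfold drop, say, would look threefold. That's because 0.5 mM, though fine for nodulation, roughly halves Lb2 transcripts within two days.

Fill the control jars with the nitrogen-free solution the plants grew on. Make 0.5 and 10 mM KNO₃ separate treatments, add a 10 mM KCl control, and have everyone calculate against the zero-nitrate jars.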